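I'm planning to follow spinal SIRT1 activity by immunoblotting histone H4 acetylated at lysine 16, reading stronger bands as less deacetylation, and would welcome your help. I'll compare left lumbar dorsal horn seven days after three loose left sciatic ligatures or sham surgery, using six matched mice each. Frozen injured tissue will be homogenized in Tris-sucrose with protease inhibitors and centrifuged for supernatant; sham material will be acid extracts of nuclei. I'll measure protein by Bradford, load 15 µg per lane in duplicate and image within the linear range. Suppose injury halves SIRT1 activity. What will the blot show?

Let's follow H4 from the tissue to your lanes. Halving SIRT1 activity should raise lysine 16 acetylation, but nearly all that H4 is bound in chromatin. Tris-sucrose without acid, high salt or strong detergent leaves it there, so centrifugation sends it into the pellet you discard. Your injured supernatant will contain mostly cytosolic protein. Acid extraction of sham nuclei does the opposite, concentrating histones.

Your bands will therefore reflect how much H4 you loaded. Bradford matching gives you 15 µg of histone-rich protein against 15 µg containing almost none. As a rough estimate, H4 content could differ by tens of times or more, overwhelming an acetylation increase of perhaps twofold at most. Normalising to total H4 would not rescue this, because the trace soluble pool does not represent chromatin.

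You will most likely see strong sham bands and faint or absent injured bands, falsely suggesting that injury increased SIRT1 activity. Prepare both groups identically by acid extraction of nuclei, with nicotinamide and trichostatin A in the isolation buffer, and normalise acetyl-K16 to total H4. If you have already homogenised the injured tissue, extract any saved pellets. You should then see a rise with injury, although other enzymes acting on K16 mean it need not be twofold.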